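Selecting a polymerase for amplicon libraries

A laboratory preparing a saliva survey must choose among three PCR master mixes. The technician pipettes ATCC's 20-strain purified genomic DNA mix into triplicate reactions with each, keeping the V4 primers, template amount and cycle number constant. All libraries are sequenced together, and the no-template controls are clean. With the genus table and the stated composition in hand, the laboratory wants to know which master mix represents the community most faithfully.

Rank the master mixes directly against this standard. A mock supplied as whole cells can depart from its label in product-specific ways during extraction, which is why extraction comparisons need two independent mocks. Here the input is purified DNA, so that concern does not apply.

Multiply each strain's genome fraction by its 16S copy number, rescale the products to total one, and sum by genus. For each library, calculate Bray-Curtis dissimilarity as half the summed absolute differences between observed and expected shares. Choose the master mix with consistently low values across replicates.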